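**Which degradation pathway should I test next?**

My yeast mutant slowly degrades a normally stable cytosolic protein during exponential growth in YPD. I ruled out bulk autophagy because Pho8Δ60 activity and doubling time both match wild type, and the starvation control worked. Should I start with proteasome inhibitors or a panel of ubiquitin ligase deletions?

**Best answer:** Put autophagy back on your list first. Fast growth dilutes activated Pho8Δ60, shrinking real differences even between equally fast strains, whereas starved controls retain their signal. Arrest both strains with 200 mM hydroxyurea and measure protein-normalized activity at zero, four and eight hours. Wild type should stay flat, and Sch9 should remain phosphorylated, indicating active TORC1. If only the mutant rises, test whether deleting ATG17 stabilizes your protein. That check matters because the arrest approach has only been shown for one allele. If neither rises, move on to the proteasome.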